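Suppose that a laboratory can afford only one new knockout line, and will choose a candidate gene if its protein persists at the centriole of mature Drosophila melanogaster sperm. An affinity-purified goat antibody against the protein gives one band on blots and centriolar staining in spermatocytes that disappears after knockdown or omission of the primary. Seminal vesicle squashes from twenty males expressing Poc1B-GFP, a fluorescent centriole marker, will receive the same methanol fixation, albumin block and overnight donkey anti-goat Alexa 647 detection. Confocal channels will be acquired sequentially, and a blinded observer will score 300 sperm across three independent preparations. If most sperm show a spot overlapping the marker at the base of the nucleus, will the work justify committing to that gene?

The single band and the loss of staining after knockdown make a good case that your antibody recognizes the protein in spermatocytes. Your decision, though, rests on mature sperm, which have shed most of their cytoplasm, remodeled their centrioles and packed their DNA with very basic proteins. Many centriolar proteins are removed along the way, so the true target may be gone just as new surfaces for unwanted binding appear.

Could that binding produce a convincing spot? The base of the nucleus holds a compact, protein-dense structure, and centrioles are prone to picking up antibodies nonspecifically. Alexa 647 is also negatively charged, so the secondary could stick to exposed basic material, especially overnight. Either reagent could therefore mark precisely the place you are scoring. Omitting the primary in spermatocytes cannot exclude this, because they lack that structure, and a blot of denatured proteins cannot exclude it either.

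Leakage from the marker is much less worrying, since GFP and Alexa 647 are far apart spectrally and you acquire them sequentially. Chance overlap is also unlikely, as scattered specks would rarely hit so small a target in most sperm. Blinding and three preparations deal well with observer bias and an odd slide. However, a structure that attracts antibody would do so every time, so 300 sperm could give you a highly reproducible false positive.

As it stands, the result would not justify your only knockout. I cannot say the spot would be false, but I am confident this design could not tell you. Add two controls on mature sperm, processed and imaged identically. Replace the primary with matched nonimmune goat IgG, which exposes sticking by either ordinary antibody or the secondary, and stain sperm from knockdown males, which tests dependence on your protein. Commit to the gene if the spot is absent in the first and clearly reduced in the second.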